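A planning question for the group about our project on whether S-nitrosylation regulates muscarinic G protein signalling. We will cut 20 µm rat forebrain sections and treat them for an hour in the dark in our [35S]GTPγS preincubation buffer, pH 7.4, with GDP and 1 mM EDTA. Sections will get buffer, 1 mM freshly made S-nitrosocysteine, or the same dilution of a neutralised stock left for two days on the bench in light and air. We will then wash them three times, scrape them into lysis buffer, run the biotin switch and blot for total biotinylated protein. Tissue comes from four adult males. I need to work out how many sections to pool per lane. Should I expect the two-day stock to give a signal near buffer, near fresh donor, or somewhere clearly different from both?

The answer depends on what remains in the old stock and whether the biotin switch can detect its effects. S-nitrosocysteine is among the least stable nitrosothiols, and at neutral pH both light and trace copper decompose it, typically within minutes to hours. EDTA would slow the metal-catalysed route, but it is specified in the section buffer, which the stock meets only after its two days on the bench. Little donor should survive.

The sections will instead receive mainly cystine and nitrite, with some nitrate. Nitrite nitrosates thiols efficiently in acid, but poorly at pH 7.4. Tissue haem proteins can reduce some to nitric oxide, although that is favoured by low oxygen and should be minor in thin, aerated sections. Three washes then remove most of it before lysis, leaving little to react during processing.

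Cystine is the more credible complication, because up to 0.5 mM could form mixed disulfides with protein thiols. Those cysteines would escape the blocking reagent and could be labelled if subsequently reduced. However, ascorbate under ordinary switch conditions reduces nitrosothiols far more readily than disulfides, so most should stay unlabelled. The old stock could therefore alter protein thiols without appreciably brightening this blot. Endogenous biotinylated carboxylases and incomplete blocking will add background, but similarly across treatments.

Fresh donor, protected by darkness and EDTA, can transfer its nitroso group directly to accessible protein thiols throughout the sections, and should give a strong signal.

The two-day stock should thus read near buffer and well below fresh donor, with fairly high confidence. Pooling should be sized for a faint, buffer-level signal. Assuming a section area of 100 mm² and protein at 10 per cent of wet weight, each section supplies about 0.2 mg. Five sections per treatment from each rat would provide a typical 1 mg switch reaction, enough for its lane, with the four animals kept as separate replicates.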